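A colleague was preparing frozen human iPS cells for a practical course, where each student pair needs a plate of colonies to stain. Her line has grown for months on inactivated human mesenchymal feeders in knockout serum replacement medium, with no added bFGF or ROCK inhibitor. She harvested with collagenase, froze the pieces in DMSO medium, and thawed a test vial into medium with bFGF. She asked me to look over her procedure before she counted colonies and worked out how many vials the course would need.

I would change both the harvest and the recovery medium. Keeping pieces intact is meant to protect fragile cells, but on these feeders single cells can give more colonies per vial. Although few survive, a well supplies far more cells than pieces, which may explain the advantage. Added bFGF suppresses their recovery here, so she should omit it throughout.

She should rinse with PBS, add 1 ml of Accutase per well of a six-well plate, and incubate at 37°C until colonies disperse easily. After gentle pipetting, she should dilute with about 4 ml of medium, strain, count, and spin at about 200 × g for five minutes. Each well goes into one vial by her usual DMSO procedure, for thawing onto fresh mesenchymal feeders.

The evidence is too slight to promise a particular gain. Before fixing vial numbers, she should freeze matched wells both ways and compare undifferentiated, alkaline phosphatase-positive colonies per harvested well around day 12, then check markers and karyotype. This advice may not hold on mouse feeders or in feeder-free culture.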